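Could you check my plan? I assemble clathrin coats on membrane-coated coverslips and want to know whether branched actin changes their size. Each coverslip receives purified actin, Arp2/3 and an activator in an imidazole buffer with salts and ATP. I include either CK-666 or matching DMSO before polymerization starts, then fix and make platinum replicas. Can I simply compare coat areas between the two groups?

Yes, compare them directly. CK-666 experiments can mislead when cells are treated in 2–10% serum, because abundant branched actin survives and the role of Arp2/3 looks too small. Your reaction contains purified proteins in buffer, so there is no serum to lower and no starvation effect to control for.

Keep your incubation and DMSO control as planned. Confirm in the replicas that the drug reduced branching, as you would check any inhibitor. Then measure coat areas blind to treatment, using independently assembled reactions as your replicates.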